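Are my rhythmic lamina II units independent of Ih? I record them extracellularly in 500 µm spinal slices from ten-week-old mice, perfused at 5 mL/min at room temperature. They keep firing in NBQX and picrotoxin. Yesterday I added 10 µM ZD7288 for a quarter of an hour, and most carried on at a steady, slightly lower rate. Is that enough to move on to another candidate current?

Not yet, because much of their Ih may have remained. Your preparation can require 70–90 minutes for almost total block, and neurons can fire steadily along the way. Leave the drug on for 90 minutes and count spikes over the final five.

That duration is only thinly supported, so check it by patching equally deep cells at the same temperature and flow. Repeat 1.5-second voltage steps from −60 to −130 mV, taking I as steady-state minus instantaneous current. Choose the exposure at which 1 − I(t)/I(baseline) flattens close to complete block.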